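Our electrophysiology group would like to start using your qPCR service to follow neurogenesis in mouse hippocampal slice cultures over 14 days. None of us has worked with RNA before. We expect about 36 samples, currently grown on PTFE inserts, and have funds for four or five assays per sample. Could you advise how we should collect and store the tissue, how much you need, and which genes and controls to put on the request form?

Pool three or four slices per sample, aiming for at least 200 ng of RNA. Rinse in cold PBS, cut out the membrane with slices attached, and vortex in 350 µl of RLT lysis buffer with reducing agent. Remove the membrane, freeze at minus 80 and deliver on dry ice. Use gloves and RNase-free tubes, and send two trial samples first.

Request Dcx for immature neurons, Hes5 for stem cell maintenance and Mki67 for proliferation, with Ppia and Rpl13a as references, subject to checking their stability. Skip Neurod1, whose mRNA can stay flat in cultured slices while neuron production collapses. Include DNase treatment, no-RT and no-template controls.

Days 0, 3, 7 and 14 from nine animals would give 36 samples, though that may mean two slices each, so trial that amount. Use freshly cut slices for day 0, as neurogenesis falls within days. Keep spare slices for EdU and Prox1 staining, since transcripts can understate that fall and also reflect cell loss, gliosis and drug treatment.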